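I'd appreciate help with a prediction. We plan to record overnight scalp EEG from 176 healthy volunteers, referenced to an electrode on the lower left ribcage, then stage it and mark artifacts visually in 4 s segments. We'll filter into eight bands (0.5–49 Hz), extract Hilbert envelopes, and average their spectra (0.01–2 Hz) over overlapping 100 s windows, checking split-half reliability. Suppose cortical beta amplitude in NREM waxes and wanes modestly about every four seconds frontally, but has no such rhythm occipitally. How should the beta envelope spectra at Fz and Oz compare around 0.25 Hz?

Let's start with what each channel measures: Fz minus ribcage, and Oz minus ribcage. If the reference were quiet, we'd expect a modest frontal bump at 0.25 Hz and a smooth occipital spectrum. But the path from head to lower left chest spans the heart, so we are also recording an ECG lead. Its QRS complexes will be roughly a millivolt, with substantial energy in the beta band, whereas NREM beta is only a few microvolts.

Now we add breathing, at about one breath every four seconds. Each breath shifts the heart and changes chest conductivity, modulating QRS amplitude, while also varying heart rate. Intercostal and diaphragm activity may contribute too. Filtering removes the slow breathing drift, but the Hilbert envelope recovers the respiratory modulation of beta. Even if QRS leaves only tens of microvolts in that band, a rough 10% modulation would rival the entire cortical beta amplitude, let alone its modest fluctuation.

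Could this cancel because both channels share it? It would if we subtracted the raw voltages, but taking an envelope is nonlinear. Large heartbeats dominate both envelopes and alter how the cortical signal contributes, so subtracting spectra afterwards won't cleanly recover it. Visual rejection cannot help when every segment contains heartbeats, and split-half reliability could be excellent because breathing and pulse are so stable.

We should therefore expect Fz and Oz to look much alike, both with a respiratory peak near 0.25 Hz and a strong heartbeat peak near 1 Hz, with the true frontal difference largely masked. To see it, we should re-reference the raw data to mastoids or use local scalp derivations before extracting envelopes. We should also record ECG and a respiratory belt, and check for residual heartbeat-locked activity. Only then should we expect a bump at Fz that Oz lacks.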